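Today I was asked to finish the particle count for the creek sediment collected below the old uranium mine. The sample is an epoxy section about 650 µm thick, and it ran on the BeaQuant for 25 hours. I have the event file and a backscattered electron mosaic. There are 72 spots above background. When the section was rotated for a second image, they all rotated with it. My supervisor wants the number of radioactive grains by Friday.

The rotation only tells me that the spots belong to the section. Above about 100 µm thickness, surface air pockets can give weak false spots, and they would rotate too. Spectra cannot reliably distinguish them, so I need each spot's history.

For all 72, I will plot the fraction of counts in each hour, starting from the very first. Uranium grains should hold steady. Pockets usually build for around 4–10 hours before levelling, whereas dust and electronic discharges usually die down. Erratic traces are also suspect.

I will test flatness using χ² = Σ(n − m)²/m, where n is a raw bin count and m is the mean, on 24 degrees of freedom. If m is five or less, I will merge bins and reduce the degrees of freedom accordingly. Sparse, flat traces stay undecided.

Afterwards I will look for voids under rising spots on the mosaic and request elemental maps of steady ones. Friday's report will give the thickness and separate totals for steady sources, probable artifacts and undecided spots.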